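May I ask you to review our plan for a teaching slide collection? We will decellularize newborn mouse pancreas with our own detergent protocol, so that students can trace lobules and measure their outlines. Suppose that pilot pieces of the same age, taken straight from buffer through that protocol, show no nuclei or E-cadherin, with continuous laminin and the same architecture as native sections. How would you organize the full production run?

Run it exactly as you would the pilot. There is a case in which young pancreas needs extra help. Embryonic or newborn mouse pancreas taken through acetone, dilute NaOH and DNase loses its form, and its basement membranes become patchy. For that procedure, you first give 5 minutes in 5 mM EDC, a carbodiimide crosslinker, in 0.1 M MES, pH 4.7, which protects the structure and still lets the cells go.

That need isn't established for detergent methods, and the pilot you describe answers the question for yours. Pieces with no pretreatment are cell-free and match native tissue, including their basement membranes. Crosslinking would have no structural loss to prevent.

1. Write down the pilot's detergent concentration, times, temperature, agitation and washes, and use these as the production protocol.

2. Collect pancreata at the same age and cut pieces to the same size, so that the pilot remains a fair guide. Reserve some native tissue from each litter.

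3. Move the pieces directly from buffer into detergent. Scale up by adding tubes, keeping the same volume of solution per piece.

4. Complete your normal washes, then fix and embed the scaffolds. Fix the reserved native pieces on the day of dissection, using the same fixative.

5. Cut both kinds of block at one thickness, and mount a native section beside each scaffold section so that students can see what was removed.

6. Stain the first slides of each batch for laminin, nuclei and E-cadherin as routine quality control. Release the batch when the scaffolds show intact outlines and no cellular signal.

7. Stain the remaining slides, label them by litter and batch, and give students a single rule for where to draw a lobule's edge.

Make the whole collection with your existing detergent protocol, and leave EDC out.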